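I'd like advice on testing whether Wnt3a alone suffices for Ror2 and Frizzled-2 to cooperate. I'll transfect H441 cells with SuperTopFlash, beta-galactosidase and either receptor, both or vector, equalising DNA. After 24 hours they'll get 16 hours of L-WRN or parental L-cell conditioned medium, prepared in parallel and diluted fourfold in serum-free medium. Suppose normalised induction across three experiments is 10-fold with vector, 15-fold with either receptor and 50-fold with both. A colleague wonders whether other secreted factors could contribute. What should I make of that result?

The receptor effect itself looks convincing. Each receptor raises induction from 10-fold to 15-fold, so together you would expect about 20-fold if their effects added, or about 23-fold if they multiplied. A reproducible 50-fold is well beyond either, provided it does not come from a lower baseline in the doubly transfected cells.

Whether your colleague's point matters depends on what differs between the two media. Parental medium prepared in parallel controls well for serum and ordinary L-cell secretions. However, L-WRN cells are engineered to secrete R-spondin 3 and Noggin as well as Wnt3a, and the parental medium lacks all three added factors.

R-spondin is the serious problem. It acts with LGR receptors to inhibit ZNRF3 and RNF43, the ubiquitin ligases that remove Frizzled from the cell surface. It thereby raises surface receptor levels and can amplify Wnt reporter responses severalfold or more, acting on the very receptor you are overexpressing. Fourfold dilution will not remove this activity, since L-WRN medium is routinely used diluted to support organoids. Nor does normalising to vector cancel it, because R-spondin could affect each receptor combination differently. The cooperation might be independent of R-spondin or might require it, and this design cannot tell which.

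Repeat the four transfections with purified recombinant Wnt3a against vehicle, at a submaximal dose. Medium from L cells expressing only Wnt3a would also be a much better comparison. Adding arms with R-spondin 3 alone and with Wnt3a plus R-spondin 3 would show what it contributes.

Your result would show that Ror2 and Frizzled-2 cooperate in the response to medium containing Wnt3a, R-spondin 3 and Noggin. It would not show that Wnt3a alone suffices.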